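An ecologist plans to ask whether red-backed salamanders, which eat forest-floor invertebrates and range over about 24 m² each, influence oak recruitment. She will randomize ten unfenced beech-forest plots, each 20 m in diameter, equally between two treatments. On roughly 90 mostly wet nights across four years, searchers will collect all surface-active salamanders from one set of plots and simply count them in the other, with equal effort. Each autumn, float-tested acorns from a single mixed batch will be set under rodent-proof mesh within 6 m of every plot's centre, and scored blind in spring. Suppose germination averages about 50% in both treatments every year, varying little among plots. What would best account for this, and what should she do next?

The obvious reading is that salamanders have little effect on acorn germination. Failed depletion could undo this, since the plots are unfenced and many salamanders stay underground. However, a 24 m² range has a radius of roughly 3 m, the acorns lie at least 4 m inside the boundary, and 90 searches should repeatedly remove both residents and newcomers. Her nightly counts can confirm the reduction. Moreover, sound, protected acorns germinate mainly according to viability, moisture and winter temperature, leaving salamanders little influence. She should report the treatment difference with its confidence interval, then follow seedling survival, growth and herbivory. The simple reading holds for germination, while later recruitment remains untested.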